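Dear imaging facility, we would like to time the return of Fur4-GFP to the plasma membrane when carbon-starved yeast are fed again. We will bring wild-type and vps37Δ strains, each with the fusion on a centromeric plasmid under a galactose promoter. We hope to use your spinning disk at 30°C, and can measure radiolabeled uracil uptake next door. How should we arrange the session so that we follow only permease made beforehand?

Dear colleagues, the choice that matters most is how you exclude new permease. People commonly halt all translation and treat the remaining protein as undisturbed. Yet a drug present throughout a measurement is one of its conditions, and it can stop the movement being timed.

That is the case with cycloheximide and your cargo. In vps37Δ cells, Fur4 normally comes back within an hour of refeeding, but with the drug no return is detectable. The effect is unexplained. You would spend the session recording intracellular spots and might conclude that the mutant cannot recycle.

Please use your promoter to end synthesis instead. Give galactose for about 90 minutes, followed by glucose for 20, and take a baseline uptake reading. Remove carbon for about 60 minutes, until the surface fluorescence disappears. Then divide each culture, feeding one portion glucose alone and the other glucose with 0.1 mg/ml cycloheximide.

We will image at about 3, 10, 30 and 60 minutes while you measure uptake, expressed as a percentage of the pre-starvation baseline. Expect wild type to deliver Fur4 to the vacuole and the treated mutant to keep it inside. Read your return time from the mutant given glucose alone.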